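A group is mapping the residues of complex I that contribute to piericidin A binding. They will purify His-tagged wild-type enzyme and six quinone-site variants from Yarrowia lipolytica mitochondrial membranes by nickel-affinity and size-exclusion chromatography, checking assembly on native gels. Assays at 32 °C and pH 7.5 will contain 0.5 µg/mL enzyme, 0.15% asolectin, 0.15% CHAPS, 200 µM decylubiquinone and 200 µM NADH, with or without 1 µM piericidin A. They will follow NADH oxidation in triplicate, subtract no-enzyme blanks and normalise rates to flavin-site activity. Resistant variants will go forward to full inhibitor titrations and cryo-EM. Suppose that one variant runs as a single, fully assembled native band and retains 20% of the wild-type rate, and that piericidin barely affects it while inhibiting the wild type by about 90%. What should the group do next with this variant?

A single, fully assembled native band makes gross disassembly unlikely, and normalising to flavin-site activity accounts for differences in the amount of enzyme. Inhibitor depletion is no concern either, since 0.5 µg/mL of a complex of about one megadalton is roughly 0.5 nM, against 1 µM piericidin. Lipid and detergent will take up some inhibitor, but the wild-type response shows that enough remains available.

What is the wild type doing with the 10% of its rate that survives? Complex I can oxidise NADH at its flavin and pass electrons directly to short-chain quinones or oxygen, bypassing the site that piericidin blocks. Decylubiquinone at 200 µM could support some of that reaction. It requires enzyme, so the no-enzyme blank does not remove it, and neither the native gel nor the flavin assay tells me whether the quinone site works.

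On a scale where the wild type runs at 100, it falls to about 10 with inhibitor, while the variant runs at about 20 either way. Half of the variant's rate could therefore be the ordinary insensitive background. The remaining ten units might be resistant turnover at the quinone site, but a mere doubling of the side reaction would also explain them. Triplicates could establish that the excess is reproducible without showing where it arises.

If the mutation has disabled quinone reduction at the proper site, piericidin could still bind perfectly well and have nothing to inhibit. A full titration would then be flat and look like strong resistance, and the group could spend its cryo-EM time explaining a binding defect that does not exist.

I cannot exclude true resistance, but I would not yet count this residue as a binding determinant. Before choosing a test, I have to allow for a second source of those twenty units. There is experimental evidence, though not much of it, that Yarrowia's alternative NADH dehydrogenase, NDH2, sometimes comes through both of these columns, even when the native gel looks clean. It reduces decylubiquinone, ignores piericidin and varies in amount between preparations. The stated results cannot tell me whether it is present, but it could make a completely inactive variant look both active and resistant.

I would therefore postpone the titrations and cryo-EM and repeat the assay with 200 µM deamino-NADH, a substrate for complex I that NDH2 hardly oxidises. I would run the variant and wild type with and without 1 µM piericidin, keeping NADH wells for comparison. If the variant's insensitive rate largely vanishes on changing the donor, NDH2 is the likely source.

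Any flavin side reaction will remain, so I would judge the variant against inhibited wild type on deamino-NADH, using rates that have not yet been normalised. It goes forward as a resistance candidate only if its rate in piericidin stands clearly above that background.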